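Water-testing laboratories use chromatography and mass spectrometry to measure individual microcystins, toxins from cyanobacterial blooms. One minor form lacks a methyl group, but so do isomers that lack it elsewhere. They can share its mass, retention time and routinely monitored fragments, so the result reads high until analysts choose fragments that reveal where the gap is.

A test built on features that relatives share reports the whole family under one member's name.

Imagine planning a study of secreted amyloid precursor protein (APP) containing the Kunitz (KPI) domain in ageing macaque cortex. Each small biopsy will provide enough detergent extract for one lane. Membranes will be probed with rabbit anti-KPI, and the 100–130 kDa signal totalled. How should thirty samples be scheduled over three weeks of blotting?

The schedule must establish what is being counted before the samples run out. Gel position stands in for retention time, and the KPI domain for the shared fragment, so the total will probably exaggerate secreted APP.

In human cortex, anti-KPI can detect an extra band near 100 kDa that antibodies to the cleaved ends of sAPPα and sAPPβ do not. It may be immature APP or the related APLP2. The evidence is limited, and in macaques this is only a suspicion.

Spend the first week on spare macaque cortex, confirming that those antibodies work and comparing their bands with anti-KPI on a 7.5% gel. Then mix ages across the study gels and co-probe each with mouse cleavage-specific anti-sAPPα. Quantify only the KPI band aligned with the upper sAPPα band, and call it pooled APP-KPI, since full-length APP may contribute. Base any statement about secreted protein on the cleavage-specific channel.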